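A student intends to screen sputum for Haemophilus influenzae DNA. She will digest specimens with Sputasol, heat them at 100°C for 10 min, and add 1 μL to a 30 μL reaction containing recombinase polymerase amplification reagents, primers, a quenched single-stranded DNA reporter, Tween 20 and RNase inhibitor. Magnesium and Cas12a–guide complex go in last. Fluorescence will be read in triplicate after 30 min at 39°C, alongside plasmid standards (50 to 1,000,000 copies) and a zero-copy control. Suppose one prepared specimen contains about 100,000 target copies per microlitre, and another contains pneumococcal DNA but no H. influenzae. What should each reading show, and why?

Heating releases bacterial DNA, and the primers amplify the H. influenzae target if it is present. Cas12a recognizes the product through its guide and then cuts the reporter, separating fluorophore from quencher.

Crude sputum contains mucins, salts and host DNA that can slow these reactions, so could the positive specimen be missed? That would be plausible near the detection limit. Here, however, the specimen has been liquefied, heated and diluted thirtyfold into the reaction, and it supplies about 100,000 copies, which is 2,000 times the lowest standard. Even a hundredfold loss in effective input would leave the equivalent of 1,000 copies. Inhibition would have to be almost complete to hide it, which is unlikely with this preparation.

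Pneumococcal DNA lacks the target recognized by the H. influenzae primers and guide. It should therefore leave Cas12a inactive and the reporter quenched.

The first specimen should give strong fluorescence in all three replicates, broadly like the upper plasmid standards. The signal may have plateaued by 30 minutes, so it indicates presence without giving an exact count. The pneumococcal specimen should read close to the zero-copy control and be scored negative for H. influenzae.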